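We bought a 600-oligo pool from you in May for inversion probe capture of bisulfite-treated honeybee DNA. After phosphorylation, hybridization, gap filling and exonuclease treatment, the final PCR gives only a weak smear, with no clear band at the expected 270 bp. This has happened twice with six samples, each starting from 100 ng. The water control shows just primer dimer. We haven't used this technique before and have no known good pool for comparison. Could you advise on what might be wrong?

Most likely too few probes are forming circles. I would check these in order:

- The gap fill polymerase must tolerate uracil without displacing or degrading the probe arm. Standard Phusion and Pfu stall.
- Arms must match the converted strand. Honeybee DNA becomes very AT-rich, so try hybridizing overnight and filling at 50 to 55 °C.
- Phosphorylation needs ATP, Ampligase needs NAD, and any amplification flanks must be removed from the probes.
- Conversion may leave too little intact DNA. Test with a 200 bp bisulfite PCR and try 500 ng input.
- With Stoffel and Ampligase, excess dNTP can reduce capture. This varies between protocols, so compare yours with 5 and 50 nM for 16 hours at 50 °C.

Run a synthetic converted target for one probe, with and without ligase. A ligase-dependent band points to your DNA or design, while none suggests reagents or probes. Send us your order number and protocol so we can review the pool's QC.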